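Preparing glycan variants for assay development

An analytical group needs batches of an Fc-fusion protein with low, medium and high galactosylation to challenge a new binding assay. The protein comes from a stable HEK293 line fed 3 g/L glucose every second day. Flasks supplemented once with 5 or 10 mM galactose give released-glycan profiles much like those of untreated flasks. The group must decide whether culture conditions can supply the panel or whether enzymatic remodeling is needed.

Galactose should first be tried as a proportion of the sugar feed. Supplements laid over an undiminished glucose supply can greatly understate what a precursor can do, possibly because it remains scarce beside glucose.

Hold each feed at 3 g/L total sugar and let galactose provide 0, 10, 21, 42 or 83% of that mass. The highest level is thus 2.49 g/L galactose with 0.51 g/L glucose. Use these mixtures at every feed, measuring viability, osmolality and remaining glucose. Where glucose becomes depleted, step down the galactose share, since adding glucose back changes the proportion. For each glycan level required, use the smallest share that reaches it with adequate yield.

Support for this approach comes from a few related CHO lines, and findings elsewhere are inconsistent, so its value in HEK293 cells needs checking. Any gain might also reflect the larger dose or repeated delivery. Parallel flasks given the same galactose schedule with the full 3 g/L glucose will show whether replacement itself contributes. Remodeling remains the fallback if neither regimen spreads the profiles enough.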